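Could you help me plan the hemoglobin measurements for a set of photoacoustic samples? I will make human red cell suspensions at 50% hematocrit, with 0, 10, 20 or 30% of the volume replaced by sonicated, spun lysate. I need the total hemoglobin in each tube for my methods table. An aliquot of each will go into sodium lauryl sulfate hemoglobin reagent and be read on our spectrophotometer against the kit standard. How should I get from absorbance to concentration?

Use the kit's ordinary calculation for every tube.

Mixtures like yours cause trouble when total hemoglobin is inferred from their near-infrared photoacoustic amplitude. That estimate falls about one for one with the share of spun lysate, following the intact cells. Whether hemoglobin lost in the spin accounts for this is unresolved, which is why photoacoustic work on hemolysed blood needs a check with unspun lysate at equal hemoglobin.

Your numbers will come from a detergent reagent that lyses every cell before the reading. It counts the hemoglobin present, whether that began inside a cell or outside. If your spin removes some, the tube really contains less, and the assay will correctly say so.

1. Invert each tube gently until it is uniform, and sample at once, because settled cells make an aliquot unrepresentative.
2. Pipette the kit's specified volume into the reagent, in triplicate. Concentrated cells are viscous, so use a positive-displacement pipette if you have one.
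3. Mix and wait for the stated time, until lysis and color development are complete and the solution is clear.
4. Prepare the standard, a reagent blank and your usual control material as the kit directs.
5. Read absorbance at the kit's wavelength and subtract the blank. Dilute and repeat anything above the linear range.
6. Calculate concentration as sample absorbance divided by standard absorbance, multiplied by the standard's concentration and by any dilution beyond that given to the standard.
7. Check that the control is within its stated range, and average the replicates.

Enter those values in your table as total hemoglobin, with no adjustment for the lysate share.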